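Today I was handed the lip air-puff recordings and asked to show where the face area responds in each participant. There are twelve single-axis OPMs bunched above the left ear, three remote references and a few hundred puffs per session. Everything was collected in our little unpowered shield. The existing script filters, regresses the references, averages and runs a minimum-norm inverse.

I should add first-order homogeneous field correction after the regression, then test whether it earns its place. In this shield, the existing script could pass along enough nearly uniform interference to misplace the face area.

Bad channels have to go first, or I'll smear their noise everywhere. Then I need N, the n × 3 array of unit orientations, and the projector M = I − N pinv(N). Both the data and the lead field get multiplied by M, and the whitening rank becomes n − 3.

I mustn't panic if the averages drop to half their height. Over such a small patch, part of the brain's field is uniform too. The projected lead field accounts for that, so source amplitudes should change much less.

My criterion will be |peak mean − baseline mean| / baseline standard deviation, at sensors and sources, from the old and new scripts on identical trials. I want improvement across people and a maximum near the lateral central sulcus. I can't assume that on our system, and if the correction lowers SNR, I'll leave it out.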